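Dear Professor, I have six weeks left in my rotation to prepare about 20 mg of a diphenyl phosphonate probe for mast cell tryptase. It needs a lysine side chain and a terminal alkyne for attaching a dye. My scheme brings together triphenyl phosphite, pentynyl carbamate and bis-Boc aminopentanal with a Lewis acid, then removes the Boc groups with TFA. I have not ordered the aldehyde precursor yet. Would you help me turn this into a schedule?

Order 5-bromopentan-1-ol and carry the nitrogen as an azide. Your bis-Boc aldehyde would cap the condensation at around 5%, perhaps through partial deprotection by the catalyst, whereas 5-azidopentanal offers about 60–70%.

In week one, displace the bromide with aqueous sodium azide at 80 °C for 18 hours. Extract with ether and wash thoroughly, because inorganic azide must never reach dichloromethane, acid or copper. Given the explosion risk, use small quantities and a shield, and distil neither intermediate. Follow with a 4-hour Dess-Martin oxidation in dichloromethane, from 0 °C to room temperature, and go straight into a 16-hour condensation at room temperature. Catalytic copper(II) triflate in dichloromethane fits your phosphite and spares the alkyne, provided you add no reductant.

In week two, give the product about 72 hours with polymer-supported triphenylphosphine in THF, supplying water for hydrolysis, and filter. Look for azide loss by infrared, and for an intact alkyne and both phenyl esters by NMR and mass spectrometry.

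My estimate has a narrow basis and excludes the reduction, so size the remaining batches from your own overall yield.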